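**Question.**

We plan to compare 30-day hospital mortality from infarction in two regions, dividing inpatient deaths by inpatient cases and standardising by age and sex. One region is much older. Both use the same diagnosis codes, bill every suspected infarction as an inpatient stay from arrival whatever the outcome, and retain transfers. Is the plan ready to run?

**Model answer.** The age difference is covered by standardisation. A subtler concern is that records are selected before counting, which distorts comparisons if one group loses more of the target. Crab hormone stores can seem emptied at the molt simply because a fragile, hormone-rich region is lost in dissection.

The hospital equivalent arises when one system bills emergency deaths as outpatient visits, making a system that counts them look worse. That requires patients to die before acquiring inpatient status. In these regions they have it from arrival, so even a death within minutes enters both numerator and denominator.

The plan is ready. Keep all stays, including same-day ones, divide in-hospital deaths within 30 days by cases, and standardise as proposed.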